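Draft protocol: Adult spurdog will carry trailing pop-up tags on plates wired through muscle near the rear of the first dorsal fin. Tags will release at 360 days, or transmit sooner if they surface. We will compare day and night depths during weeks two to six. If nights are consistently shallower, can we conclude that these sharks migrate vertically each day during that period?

Comments: A prolonged pull on fine fastenings can draw them through soft tissue, given time. In spurdog, muscle-only wires can work out after six or seven months, probably through drag, which is why full-year records call for a front wire through the cartilage at the spine's base.

These tags may well be shed too. However, your comparison ends at week six, and a shed tag still transmits, so later loss cannot change it. The conclusion would stand.

1. Attach the plates as drafted.
2. Extract weeks two to six.
3. Compare day and night depths within each shark.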